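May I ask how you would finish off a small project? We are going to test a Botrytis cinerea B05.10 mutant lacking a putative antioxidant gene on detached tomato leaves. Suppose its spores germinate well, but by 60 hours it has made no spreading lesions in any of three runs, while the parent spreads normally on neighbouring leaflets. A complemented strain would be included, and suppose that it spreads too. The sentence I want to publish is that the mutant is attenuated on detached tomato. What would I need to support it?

Those results would support it as they stand. The danger with detached tomato arises when a mutant looks normal. B05.10 strains with impaired detoxification of reactive oxygen species, above all those missing SOD1, can spread well on it despite marked defects on attached bean, Nicotiana benthamiana and Arabidopsis. In that situation you need attached leaves of several hosts before dismissing the gene.

Your mutant would be making no spreading lesions beside a parent that spreads normally. The defect would already be visible, and your sentence is confined to the assay that shows it. No result on another host could undo that observation, whatever its mechanism.

I would carry out the work as follows.

1. Harvest all three strains from cultures of the same age. Adjust ungerminated conidia to 100,000/mL in Gamborg's B5 with 25 mM glucose, and record germination on a separate sample.

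2. Take comparable leaves from five tomato plants per run. Apply at least three 20 µL droplets per plant and strain, varying the positions among strains. Over three runs, that gives at least 45 sites for each strain.

3. Decide beforehand what counts as spreading, such as necrosis extending beyond the droplet's footprint. At 60 hours, photograph every site, classify it and measure any lesion.

4. Report the proportion of sites that spread for each strain, showing the runs separately. Treat the plant as the replicate, since droplets on one plant are not independent. A paired sign test on the plant-level proportions is adequate, and it avoids taking logarithms of zeros.

5. Present the parent and complemented strain's lesion sizes beside the mutant's photographs. The parent shows that conditions allowed infection, and the complemented strain ties the failure to the deleted gene.

Go ahead with the detached leaves, and write that the mutant is strongly attenuated on detached tomato at 60 hours.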